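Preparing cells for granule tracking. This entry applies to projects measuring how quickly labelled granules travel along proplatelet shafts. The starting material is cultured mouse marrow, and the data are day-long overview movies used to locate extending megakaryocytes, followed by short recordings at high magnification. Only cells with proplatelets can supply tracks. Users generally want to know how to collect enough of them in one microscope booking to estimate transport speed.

1. Grow cells for three to four days in DMEM containing 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin, because polyploidization requires cycling.
2. **Directly after albumin gradient enrichment, wash gently and plate in warm DMEM, both without serum.** Proplatelets arise almost solely in G1, where starvation apparently holds cells, so returning to growth medium leaves fewer to record. Hirudin, normally needed for marrow cells, becomes optional. Keep thrombopoietin uniform.
3. Photograph hourly for 24 hours and score 100 × extending megakaryocytes / total megakaryocytes. Accept only beaded, tubulin-rich processes, since other protrusions would give misleading tracks.
4. Validate the gain against complete medium in three or more independent, split preparations. The supporting evidence is from a single lab, and others report mixed findings. Include viability and cell numbers, as selective loss can mimic improvement.
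5. Track granules in some serum-fed cells too. Starvation makes tips smaller and more plentiful, so do not assume transport is unchanged.
6. Where serum is essential, test 50 nM palbociclib against vehicle, because CDK4/6 inhibition offers another route to G1 arrest.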